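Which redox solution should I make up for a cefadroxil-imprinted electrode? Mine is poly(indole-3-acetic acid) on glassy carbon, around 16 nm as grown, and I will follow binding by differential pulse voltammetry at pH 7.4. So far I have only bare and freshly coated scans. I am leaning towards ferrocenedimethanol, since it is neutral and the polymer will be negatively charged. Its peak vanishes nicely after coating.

Make up 10 mM ferricyanide in phosphate buffer at pH 7.4. An anionic film does suppress its signal, but you need that suppression, because bound drug can only change a current that the film controls.

Your vanishing peak describes the film with its template still inside. Once extracted, such a thin layer may barely impede ferrocenedimethanol, giving a handsome baseline that hardly moves on rebinding. That could reflect longer-range electron transfer, the lack of charge repulsion, or both.

Try extracting for 30 minutes in stirred 0.1 M NaOH. Longer treatment or methanol can weaken the response. The ferricyanide peak should come partway back towards the bare value, and this is your I₀. Rinse with a fixed volume of water, stir in probe-free cefadroxil for about half an hour, repeat the rinse and measure I. Your signal is (I₀ − I)/I₀.

Treat a non-imprinted electrode identically, since much of the drop can be nonspecific. This advice has a slim experimental base, but you can check it by running both probes on fresh films and comparing their margins over that control.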